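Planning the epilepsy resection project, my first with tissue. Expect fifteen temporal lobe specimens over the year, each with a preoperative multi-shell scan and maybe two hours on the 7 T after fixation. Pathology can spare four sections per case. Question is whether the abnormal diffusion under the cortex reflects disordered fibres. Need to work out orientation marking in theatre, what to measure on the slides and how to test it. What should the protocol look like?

I'd test whether MRI dispersion tracks histological fibre dispersion within each specimen, using the 7 T scan to link the slides to the preoperative images.

1. Ask for en bloc resection, with an anterior suture and differently inked superior and medial margins. Photograph it in situ and after removal.
2. Agree a consistent formalin time with pathology, say 48 to 72 hours for 5 to 10 mm slabs, cut perpendicular to the cortex. Wash overnight or longer in PBS.
3. Scan in Fluorinert, allowing 20 minutes for anatomy and 80 for diffusion. Start around 0.5 mm, with b-values of 3,000 and 6,000 s/mm² and 30 or more directions each.
4. Photograph the block face during cutting. Stain for neurofilament, MBP, GFAP and NeuN, since axon loss, myelin loss, gliosis and heterotopic neurons are competing explanations. Borrow diagnostic slides where possible.
5. Measure structure tensor dispersion, stained area fractions and neuron density, blind to MRI. Sample abnormal and normal-looking regions at matched depths, because U-fibres and gyral crowns have their own geometry.
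6. Regress MRI dispersion, projected into the section plane, on histological dispersion, adjusting for myelin and depth, with patient random effects. Myelin belongs in the same model because dispersed regions often have less of it, and both changes lower anisotropy, so one can pass for the other. Then test whether the preoperatively abnormal regions are more disordered.

If specimens arrive fragmented, fall back on regional averages. Rehearse everything on an animal brain before your first case.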